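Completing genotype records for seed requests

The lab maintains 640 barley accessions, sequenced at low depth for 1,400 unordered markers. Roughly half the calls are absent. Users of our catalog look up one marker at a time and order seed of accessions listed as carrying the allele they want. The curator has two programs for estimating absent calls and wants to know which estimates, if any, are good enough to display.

Judge the programs by hiding known calls and measuring their recovery. That test can mislead when genotypes feed a trait prediction model, which pools faint information over many markers and may benefit from an imputer with almost no per-marker accuracy. Catalog users, however, act on a single call. Nothing is pooled, so poor recovery means just what it appears to mean.

1. Hide a small random share of confidently observed calls, such as 5%. A small share keeps the test close to the table's real level of missingness.
2. Run both programs on the same masked table, with all accessions included. Relatives supply useful information, and identical masks make the comparison fair.
3. Repeat with fresh masks until each marker has enough tested calls, including carriers of its rarer allele. One mask gives a noisy estimate.
4. For each marker, calculate R² = 1 − sum((true − imputed)²)/sum((true − mean)²). A value near zero says that the program does about as well as entering the marker mean for everyone.
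5. Convert estimates to the calls that would be displayed, and count how often predicted carriers really have the allele. Overall agreement can look high merely because one allele is common.
6. Choose the program with better recovery, and show its estimates only at markers that meet an error tolerance agreed with the curator. Expect failures with rare alleles, weak linkage disequilibrium or accessions lacking close relatives.
7. Leave the other gaps marked as unknown, and label every displayed estimate as imputed. A wrong entry could cost a user a growing season.
8. Confirm important accessions with a direct assay. Real gaps may differ from randomly hidden calls, so the masking test can be optimistic.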